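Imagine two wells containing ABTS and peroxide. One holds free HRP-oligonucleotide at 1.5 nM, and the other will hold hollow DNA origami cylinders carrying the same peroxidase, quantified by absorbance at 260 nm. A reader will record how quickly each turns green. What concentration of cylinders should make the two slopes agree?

In the proportional range, the free conjugate's blank-corrected initial slope is v₁ = akC₁, where C₁ is concentration, k is turnover and a converts product concentration to absorbance.

DNA absorbance gives the concentration C₂ of all cylinders, occupied or otherwise. If each averages n active enzymes with turnover k′, then v₂ = ank′C₂. Dividing gives

r = (v₂/C₂)/(v₁/C₁) = nk′/k.

Equal slopes therefore require C₂ = C₁/r. Simply choosing 1.5 nM assumes r = 1, yet open tubes can fall severalfold below free enzyme and well-loaded closed cages can greatly exceed it. Because labs obtain different answers, r must come from your own cylinders. Neither n nor k′ is needed separately.

Turnover depends on conditions, so measure both slopes on one plate in your intended substrate, pH, salts and solvent, adding captureless cylinders to the free conjugate. Span about 0.15–60 nM loaded cylinders to locate the proportional range. Unbound enzyme would add a term to v₂, so repurify if captureless cylinders remain appreciably active after loading and cleanup.

Then use 1.5/r nM. For an r of 0.3, dispense cylinders at 5 nM.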